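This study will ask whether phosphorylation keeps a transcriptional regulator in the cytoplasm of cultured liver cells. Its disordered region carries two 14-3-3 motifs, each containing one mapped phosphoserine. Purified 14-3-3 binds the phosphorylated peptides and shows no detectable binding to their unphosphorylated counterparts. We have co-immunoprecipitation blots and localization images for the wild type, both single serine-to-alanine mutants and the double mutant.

These binding signals arise when 14-3-3 captures a phosphorylated motif. Alanine mutants can mislead when a partner holds the unmodified residue, as DYNLL1 may do upstream of its anchor, and then the whole footprint needs protection. Here binding requires the phosphate itself, so removing the acceptor tests the intended mechanism.

We will analyse the mutants as usual. We will normalize recovered 14-3-3 to precipitated regulator and compare nuclear-to-cytoplasmic ratios with wild type across biological replicates. Reduced binding accompanied by nuclear accumulation will support phosphorylation-dependent retention.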